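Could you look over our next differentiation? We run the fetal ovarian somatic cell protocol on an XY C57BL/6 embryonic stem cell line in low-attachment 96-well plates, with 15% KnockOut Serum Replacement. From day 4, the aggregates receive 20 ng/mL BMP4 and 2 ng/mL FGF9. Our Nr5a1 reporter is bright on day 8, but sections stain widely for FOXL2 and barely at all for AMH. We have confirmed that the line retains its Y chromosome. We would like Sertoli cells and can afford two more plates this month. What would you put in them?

The usual move is to imitate the embryo by withdrawing pro-ovarian BMP4 and raising FGF9, but that leaves WNT signaling uninhibited. Even 100 ng/mL FGF9 is no substitute for blocking WNT. Removing BMP4 is an untested change to your gonadal induction medium, and you can get functional Sertoli-like cells without removing it.

Set up both plates with your existing early factors, including CHIR99021. I would lower the serum replacement to 10%, which reportedly performs better.

At the day 4 feed, give half of each plate **20 μM IWR1 on top of your current 20 ng/mL BMP4 and 2 ng/mL FGF9**. Give the other half the same medium with vehicle. Please check the dilution, because 20 μM is intended, and the commonly used 2 μM is not known to suffice.

Wait until day 8, as differentiation is unfinished on day 6. Treated Nr5a1-positive cells should gain Amh and Dhh while losing Foxl2. Stain sections for SOX9, AMH and PAX8 so that you can distinguish Sertoli-like cells from PAX8-positive supporting-like cells, which also carry SOX9.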